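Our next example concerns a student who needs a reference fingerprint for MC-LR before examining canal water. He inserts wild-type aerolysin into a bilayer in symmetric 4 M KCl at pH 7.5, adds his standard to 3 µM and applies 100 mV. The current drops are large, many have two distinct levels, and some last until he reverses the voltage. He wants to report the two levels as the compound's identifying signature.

That report would mistake overloading for a fingerprint, and dilute canal samples would probably never match it. Aerolysin takes up microcystins easily and is slow to let go, so an excess gives exactly these stepped, stubborn blockades. He should start again at 50 nM, sixty times lower, and verify that each event has one level and clears unaided. If he later includes MC-LY or MC-LW, those need 25 nM at most, with the whole library recorded at 160 mV. Whenever your events step or stick, dilute and check the voltage.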